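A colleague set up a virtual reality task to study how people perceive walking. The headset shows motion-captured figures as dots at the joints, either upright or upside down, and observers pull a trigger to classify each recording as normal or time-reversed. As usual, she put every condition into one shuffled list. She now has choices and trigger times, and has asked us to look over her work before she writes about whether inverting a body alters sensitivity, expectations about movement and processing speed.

People judging whether something looks normal can be swayed by any conspicuous feature that makes it look odd. An upside-down walker may invite "reversed" whatever its motion, and unpredictable flips may especially delay inverted responses. Her shuffled list could thus produce bias and speed differences that she would credit to body perception.

She can report the sensitivity comparison, but should flag the other two as possibly reflecting response association and switching costs. Before interpreting them, she needs this control.

1. Above all, run upright and inverted walkers in separate blocks with a break between them, giving half the observers each order. Orientation then stops varying from one decision to the next.
2. Within blocks, randomize equally many normal and reversed recordings.
3. Use identical recordings in both orientations, and note any containing a telltale directional event, as a blink is in face videos.
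4. Enable the triggers only once the animation finishes, so everyone watches for equally long.
5. For each person and orientation, find the rate of "normal" answers to normal recordings, H, and to reversed ones, F. Calculate d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2, where z is the inverse cumulative normal. Take logs of the trigger times.
6. Compare orientations on each measure and see whether block order matters. Test each c against zero too. Negative values mean a leaning toward "normal", which blocking need not remove.

A real sensitivity advantage should persist, while differences caused by mixing should fade. This advice rests on limited evidence from talking faces, and neither the mechanisms nor the extension to walkers is established. Her strongest check would be to allocate new observers randomly to shuffled or blocked versions with the same number of trials, then test whether the orientation effect differs between versions.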